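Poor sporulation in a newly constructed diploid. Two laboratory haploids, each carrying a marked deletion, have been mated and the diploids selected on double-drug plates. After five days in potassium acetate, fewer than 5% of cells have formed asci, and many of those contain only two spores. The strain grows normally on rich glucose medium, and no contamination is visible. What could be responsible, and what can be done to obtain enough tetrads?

The likeliest cause is a poorly sporulating background, such as S288C, in suboptimal conditions. Two-spored asci suggest that acetate is running short.

Grow fresh cells overnight in YP with 1% potassium acetate, wash, and resuspend at an OD600 of about 1 in 2% potassium acetate, supplemented for any auxotrophies. Aerate well at 23 to 25°C for seven to ten days.

First, though, check growth on glycerol, because sporulation requires respiration. If it fails, remate using respiring parents. Sporulate the wild-type diploid alongside, too. If only the mutant does badly, test each single heterozygote for haploinsufficiency and supply the responsible gene on a plasmid.

Even 1 to 2% four-spored asci is enough for patient dissection. Failing that, use random spores, selecting both markers and confirming haploidy, since surviving diploids also carry both.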